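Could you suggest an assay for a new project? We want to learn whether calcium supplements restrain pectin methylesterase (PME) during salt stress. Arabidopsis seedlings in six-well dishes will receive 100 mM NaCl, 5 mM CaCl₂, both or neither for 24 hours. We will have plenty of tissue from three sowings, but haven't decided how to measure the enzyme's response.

Both of your treatments are ions that can reach the place where the enzyme and its substrate meet. Agents like that can alter a reaction just by being there, and their influence ends when the protein is taken into another solution.

If you ran four kinds of extract on one kind of pectin gel, you would collapse your four ionic conditions into one. The salt response would vanish, leaving calcium with apparently nothing to restrain. This is probably because salt makes existing PME work faster, with no increase in supply.

So rebuild the four conditions in the plates. Pour pectin gels supplemented with water, 100 mM NaCl, 5 mM CaCl₂, or both salts. Extract untreated seedlings from each sowing with 500 mM KCl in place of NaCl, and put each extract on all four gels, using 5 µg protein in equal volumes beside a boiled control. Incubate overnight at 37°C, stain with ruthenium red, and compare halo areas within each extract. Expect NaCl to enlarge them and calcium to reduce them.

Use your four seedling groups for wall dot blots with 2F4, which detects de-esterified pectin. If calcium restrains the response in the plant, the combined treatment should give a weaker signal than NaCl alone.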